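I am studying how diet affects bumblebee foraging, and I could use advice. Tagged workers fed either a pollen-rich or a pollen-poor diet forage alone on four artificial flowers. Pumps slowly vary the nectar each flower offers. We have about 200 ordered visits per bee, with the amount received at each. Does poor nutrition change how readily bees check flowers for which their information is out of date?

Build the analysis around separating flower loyalty from information seeking. A bee that keeps returning to her last few flowers appears to shun uncertainty, and a bonus for her latest visit removes only part of that appearance. A diet that erodes loyalty could then cover up a decline in checking.

First, represent loyalty with a trace that begins each session at zero. At every visit, all four flowers update as H_i ← H_i + α(1[i visited] − H_i). A small α means lasting loyalty.

Second, estimate nectar expectations μ with a Kalman filter. Score staleness U as the number of different flowers visited since the bee last landed on this one, giving unvisited flowers 3.

Third, predict each upcoming landing with probability proportional to exp[β(μ + φU + ρH)]. In a hierarchical fit, put diet effects on loyalty's weight ρ and its rate α (on the logit scale), as well as on β and your exploration measure, φ.

I cannot promise that the trace will change your conclusion. Regress landings on several lags of visits and rewards to look for longer loyalty, test parameter recovery, and cross-validate U against Kalman uncertainty.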